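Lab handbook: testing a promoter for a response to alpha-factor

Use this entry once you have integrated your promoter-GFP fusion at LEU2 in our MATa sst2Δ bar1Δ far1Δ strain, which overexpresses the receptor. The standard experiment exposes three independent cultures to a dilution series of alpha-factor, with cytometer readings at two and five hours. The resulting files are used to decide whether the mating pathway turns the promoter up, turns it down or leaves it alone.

A quick treated-to-untreated ratio can label an unregulated promoter as induced and conceal a repressed one. In this background, pheromone can raise GFP per cell around fourfold regardless of promoter. The rise depends on dose and Ste12, and persists although far1Δ cells keep dividing.

1. Run PGK1 and TDH3 fusions at LEU2 under every condition, because their raw fold change, B, measures the general rise.
2. Treat the empty parent identically and subtract its signal, because autofluorescence may change too.
3. Draw gates that include shmoos, so that you keep the responding cells.
4. Divide fluorescence by linear side scatter before taking the treated-to-untreated ratio, to allow for size and shape.
5. Verify that both controls now read about one, since anything else means scatter is an inadequate correction.
6. Divide your raw fold change by B, propagating both errors, as a cross-check that does not rely on scatter.
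7. Record raw and corrected values so that readers can see the adjustment. Score corrected values near one as no detectable regulation, and test clear departures by mRNA, because fluorescence is indirect.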